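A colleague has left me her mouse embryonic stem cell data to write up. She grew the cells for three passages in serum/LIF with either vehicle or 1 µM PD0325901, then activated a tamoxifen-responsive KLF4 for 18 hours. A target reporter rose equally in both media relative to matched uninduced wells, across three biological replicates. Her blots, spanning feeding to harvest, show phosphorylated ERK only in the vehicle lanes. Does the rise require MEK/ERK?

I would hesitate over an 18-hour response in 2i, because CHIR99021 can restore ERK phosphorylation from roughly 8 hours after feeding despite the MEK inhibitor. Not every lab sees that, so it needs checking by blot. Her medium contains no CHIR, however. PD alone in serum/LIF is the appropriate test, and her time course already confirms suppression until harvest.

I can read the comparison at face value. I will divide induced by uninduced background-subtracted medians in each medium and report that the rise does not require MEK/ERK under these conditions.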